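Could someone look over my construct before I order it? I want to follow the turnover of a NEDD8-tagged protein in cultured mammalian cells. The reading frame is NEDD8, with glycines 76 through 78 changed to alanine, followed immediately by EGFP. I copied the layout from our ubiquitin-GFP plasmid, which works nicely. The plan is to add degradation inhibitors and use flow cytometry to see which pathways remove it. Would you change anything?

Put a spacer of about eight residues between NEDD8 and EGFP. Without one, this fusion barely fluoresces in mammalian cells, and your cytometer will miss most of what the inhibitors rescue. A spacer can bring back the light without sacrificing quick turnover, and it need not be lysine-free. Little is known about which spacers or cell lines work best, so order two versions if you can.

Your ubiquitin plasmid offers no reassurance, because ubiquitin-GFP doesn't share the defect. Neither would a test in E. coli, where even the direct NEDD8 fusion glows.

Keep the alanines, and check the new construct in your own cells. Inhibit ubiquitin E1 with 10 µM MLN7243 for two to three hours, then split treated and untreated samples between flow and a GFP blot in its linear range. Brightness is the gain in mean fluorescence divided by the gain in band intensity. If yours falls severalfold below a proven destabilized GFP on that blot, change the spacer.

Finally, confirm fast turnover by cycloheximide chase, and blot whenever an inhibitor looks inactive by flow, particularly an autophagy inhibitor.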